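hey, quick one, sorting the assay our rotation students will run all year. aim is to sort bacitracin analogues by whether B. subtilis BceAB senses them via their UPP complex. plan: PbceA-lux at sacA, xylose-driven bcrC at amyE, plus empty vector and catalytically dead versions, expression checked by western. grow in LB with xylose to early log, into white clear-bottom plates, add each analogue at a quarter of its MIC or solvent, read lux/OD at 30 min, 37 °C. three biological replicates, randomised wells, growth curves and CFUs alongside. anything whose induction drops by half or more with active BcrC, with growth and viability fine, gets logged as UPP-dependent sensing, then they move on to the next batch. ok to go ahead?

Our chain of inference is that BcrC removes UPP, less drug complex forms, BceAB signals less, and the light falls. So we need to ask whether the light could fall for an analogue that never uses UPP, or stay up for one that does.

Several explanations are covered. Empty vector and dead BcrC account for xylose and protein burden, while growth curves and CFUs catch killing. Luciferase also depends on cellular energy, but calculating induction against each strain's own solvent wells should cancel a uniform change in brightness.

What the dead enzyme cannot control for is the wider effect of catalysis. Active BcrC changes carrier recycling, potentially altering undecaprenyl phosphate, lipid II and the state of the envelope. That could dampen BceAB signalling, or sensing through another target, while the cells grow normally, although experimental findings on this are mixed. Nothing in the plan shows that an inducer acting independently of UPP would escape our twofold cutoff, and students would log each call without any later test to expose the error.

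The dose creates the opposite risk. PbceA responds to bacitracin far below the MIC, partly because the transporter it induces is what makes that MIC high. At a quarter of the MIC, we may be on the response plateau, where substantially less complex still gives nearly full light. Native BcrC is also already removing UPP, so extra enzyme may have only a modest effect. Even bacitracin could fail our rule.

I would make two changes before handing this over. First, we should run a short dilution series for each analogue and compare strains on the rising part of the curve. Second, we should benchmark the assay with bacitracin and a lipid II-binding BceAB inducer such as mersacidin, logging UPP dependence only if active BcrC suppresses the former and spares the latter. I am fairly confident that the single dose risks missed calls, and less sure about false positives, which that comparison would test.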